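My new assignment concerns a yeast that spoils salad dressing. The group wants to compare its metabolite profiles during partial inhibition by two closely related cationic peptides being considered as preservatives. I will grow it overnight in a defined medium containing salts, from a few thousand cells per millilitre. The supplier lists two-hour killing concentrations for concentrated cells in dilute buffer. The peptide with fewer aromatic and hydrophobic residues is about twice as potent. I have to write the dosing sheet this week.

A killing concentration belongs to the assay as much as to the peptide. Moving to my medium adds salt, which weakens binding, but also brings fewer cells, more time and a gentler endpoint. For a salt-tolerant peptide these can cancel, while a sensitive relative may need tens of times more. The supplier's ranking could reverse, so I cannot apply one multiplier.

I will first compare killing in phosphate-buffered saline, expecting the aromatic peptide to hold up better. Next comes an XTT assay for each, in twofold steps across roughly 0.4 to 100 μM, using my own yeast, medium, inoculum and incubation time. The sheet will specify a quarter to a half of each concentration that reduces the signal by 90%. If that falls below the supplier's killing figure, I will not round it up.

The evidence for this pattern is slim and comes from Candida, so I will not borrow numerical shortcuts. Before extracting metabolites, I will check a companion dilution plate for clear but reduced growth and stain to confirm that most membranes are intact.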